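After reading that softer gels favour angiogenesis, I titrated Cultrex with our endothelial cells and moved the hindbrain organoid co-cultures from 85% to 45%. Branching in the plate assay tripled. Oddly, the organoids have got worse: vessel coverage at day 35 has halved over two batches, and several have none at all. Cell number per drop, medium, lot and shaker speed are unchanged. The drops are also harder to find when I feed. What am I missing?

Your 45% drops are probably falling apart on the shaker, which is why they're harder to find. The plate assay measures short-term branching in a supported gel, whereas a floating drop is a temporary carrier. It has to hold the endothelial cells until gradual degradation and organoid growth bring them to the tissue surface, where they form networks and grow inward. So a dense gel that branches poorly alone can work well around an organoid, while a soft one breaks up and loses the cells first.

These are the possibilities, likeliest first:

1. The gel is eroding or tearing. Look for ragged edges, flakes in the medium and bare organoids. Some fragments may be going out with the feeds, so check the spent medium. A higher concentration is the fix.
2. The cells are contracting or digesting the softer gel. This gives small, dense drops, even without shaking. More matrix should help here too.
3. The cells and organoid are sinking before the dilute gel sets, leaving them at the surface. You'd see this on day one. Remove carried-over medium and get the drops to 37°C promptly, for a full 30 minutes.

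I'd go back to 85% for any organoids that matter, since you know it works. Splitting the difference is risky, as Geltrex drops break easily even at 60%, though the limit may differ for your Cultrex. Alongside, compare 45, 70, 80 and 85% with about six embedded organoids each, both shaken and static, and include some cell-free drops. Count and photograph them on days 1, 3, 7 and 14. Loss only with shaking means mechanical damage, while shrinkage only with cells means remodelling. You should know within two weeks which concentrations hold up, but choose between them on day 35 coverage and ingrowth in sections. Record the protein concentration in mg/mL too, so the result transfers to your next lot.

If you still want to use the softer gel, try 45% as attached domes or in inserts without shaking, watching for more central necrosis. A soft core inside an 85% shell is another option, though fiddlier.

For cultures already running, re-embed bare organoids in 85% with fresh endothelial cells and analyse them separately, because their vessels will be younger.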